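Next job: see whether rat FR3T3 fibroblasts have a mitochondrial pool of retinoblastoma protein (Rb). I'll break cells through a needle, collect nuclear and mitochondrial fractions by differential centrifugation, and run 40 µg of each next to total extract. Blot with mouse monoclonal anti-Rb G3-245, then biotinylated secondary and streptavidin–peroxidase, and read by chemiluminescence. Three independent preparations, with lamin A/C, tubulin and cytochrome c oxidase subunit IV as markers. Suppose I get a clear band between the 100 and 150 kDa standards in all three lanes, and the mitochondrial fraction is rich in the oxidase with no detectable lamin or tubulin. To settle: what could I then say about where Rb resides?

The obvious reading is that Rb, at about 110 kDa, resides in both nuclei and mitochondria. The absence of lamin and tubulin argues against substantial nuclear or cytosolic carryover, but those markers cannot identify the band.

G3-245 might recognise an unrelated protein, although that would require a chance match in both epitope and size. The detection system offers a much more concrete alternative. Streptavidin binds naturally biotinylated proteins regardless of the primary antibody, and pyruvate carboxylase is a biotinylated mitochondrial matrix enzyme of about 130 kDa. It falls between my standards, will be enriched along with the oxidase, and should be readily detectable in 40 µg of mitochondrial protein. Real Rb in the nuclear lane, pyruvate carboxylase in the mitochondrial lane and both in total extract could give this pattern in all three preparations, however clean the fractions.

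I'll run a duplicate blot without primary antibody. If the mitochondrial band persists, it comes from the detection reagents. I'll also repeat with a directly peroxidase-conjugated secondary. If a band survives that change, its loss after Rb knockdown, or detection with an antibody to another Rb epitope, would address cross-reactivity.

For now, the result would be consistent with the expected nuclear Rb, but I could not claim a mitochondrial pool. That band may well be pyruvate carboxylase, so I'll switch to biotin-free detection before running the three preparations.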